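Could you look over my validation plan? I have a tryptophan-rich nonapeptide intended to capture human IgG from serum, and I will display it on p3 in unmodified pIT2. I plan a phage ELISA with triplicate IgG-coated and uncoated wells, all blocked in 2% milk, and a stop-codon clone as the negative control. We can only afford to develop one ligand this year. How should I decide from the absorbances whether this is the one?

Move the peptide onto a three-alanine spacer before you let high milk-only readings disqualify it. On pIT2's 27-residue His/myc linker, a selective hydrophobic peptide can bind substantially to wells with no target, so your plate alone could condemn a good ligand.

Look at the stop-codon wells to see whether recloning is the next job. If they are equally high, sort out blocking, washing, phage dose and detection first. If they are low, the linker remains a suspect, since those phage do not display it.

Delete the linker by inverse PCR, leaving exactly three alanines between your unchanged peptide and p3. Repeat the plate with an anti-phage antibody, as both tags will be gone. Expect much less background with IgG binding retained. That benefit is established for only one aromatic peptide, so the repeat is your confirmation.

Keep the original vector if it binds cleanly from the start. Drop the peptide if it binds milk as strongly as IgG both on three alanines and in synthetic form. If shortening reveals selective binding, develop that construct.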